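Slowness and inability look alike to an observer who leaves early. Whenever the time allowed is based on a fast case, slower cases are credited with less than they can eventually do.

Consider laboratory E. coli mutants spread around a spot of antibiotic. Resistant colonies usually emerge in the cleared area within two days. With sulfonamides they remain partly inhibited, and plates need about a week. Scoring on the customary day misses real resistance.

Or consider a sea slug nerve, tied to discover where its fibres originate. Rapid transport along the fibres suggests a change in peptide staining by the next day. The informative change can instead take three days, when the isolated side fades, probably because it is degenerating. In both experiments, an early negative is inconclusive.

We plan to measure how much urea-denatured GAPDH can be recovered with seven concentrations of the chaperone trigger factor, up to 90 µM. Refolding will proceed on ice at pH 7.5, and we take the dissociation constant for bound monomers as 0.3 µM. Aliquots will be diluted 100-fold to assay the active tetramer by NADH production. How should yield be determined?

These samples still have a process to complete when observation begins, and any condition that slows it will appear to reduce their capacity. Native enzyme, like a fast colony, declares itself promptly. Refolded subunits must first assemble, so, as with the nerve, a slower event sets the wait.

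Dilution leaves up to 0.9 µM chaperone, enough to bind about 0.9/(0.9 + 0.3), or three quarters, of the monomers. Early readings would therefore suggest that excess chaperone stops folding, even when the bound subunits are nearly native.

Because the assembly lag grows with chaperone concentration, so does the error in an initial rate. Record well past the lag, which may take ten minutes or longer. Start with the highest concentration, reading every 10–15 seconds for 30–60 minutes, and continue if the trace still curves upward. Hold enzyme and dilution constant, and ensure that substrate lasts. Locate the steepest sustained linear segment separately in every trace, subtract the blank slope, and report it as a percentage of the corresponding value for native enzyme.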